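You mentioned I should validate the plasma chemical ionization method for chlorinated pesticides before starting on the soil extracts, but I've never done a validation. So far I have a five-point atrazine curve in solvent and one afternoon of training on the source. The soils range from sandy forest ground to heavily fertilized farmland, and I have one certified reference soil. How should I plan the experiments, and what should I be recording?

Start by writing down your pesticides, required reporting limits and pass criteria, then test matrix effects early, since they are the likeliest reason to change the method. Allow three to four weeks, including a few days of practice with atrazine.

1. Check selectivity with solvent blanks, extraction blanks and unspiked sandy, organic-rich and fertilized soils. Chlorine detection can't distinguish coeluting chlorinated compounds, so check where chloride elutes too.
2. Calibrate every pesticide at six levels on three days, aiming for back-calculated values within 20%. Compare slopes per mole of chlorine before letting atrazine stand in for the others. Run a blank after the top standard to check carryover.
3. Spike finished extracts of each soil and compare their slopes with solvent standards. Watch the farmland soil, where fertilizer residues such as phosphate may suppress ionization. If slopes differ by over 20%, dilute or improve the cleanup, falling back on matrix-matched calibration or standard addition. Don't correct by reagent ion intensity: if your source sprays a chloride-selective metal such as lead, those ions can fall further than the chlorine signal, so you would overcorrect.
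4. Spike each soil before extraction, with five replicates at your reporting limit and five at ten times that. Aim for 70 to 120% recovery and a relative standard deviation within 20%. Repeat one soil on two more days.
5. Extract at least seven low-level spikes and estimate the detection limit as about three standard deviations. Your quantification limit is the lowest level that passes step 4.
6. Analyse the reference soil in triplicate, comparing with the certificate and allowing for both uncertainties. Save it until the method works, because aged residues test extraction better than fresh spikes do.
7. Reanalyse stored extracts after your longest expected holding time.

Record soil mass and moisture, standard lots and preparation, extract volumes, plasma power, gas flows, source voltages, reagent ion intensity, retention times, areas and raw file names, including failed runs. Report on a dry weight basis.

Once you start samples, include a blank, spike and duplicate in every batch, with a check standard every ten injections.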